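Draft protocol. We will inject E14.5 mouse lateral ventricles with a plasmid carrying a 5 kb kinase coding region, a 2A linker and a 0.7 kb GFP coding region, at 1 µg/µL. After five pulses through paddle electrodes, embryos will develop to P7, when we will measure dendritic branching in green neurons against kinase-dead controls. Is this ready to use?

Comments. A short marker is reporting on a long effector after electrical delivery. With separate plasmids that is risky, since tissue probably lets smaller DNA penetrate farther. The marker then labels deeper, earlier-born neurons that lack the effector, masking its effect.

Separation requires two molecules, however. These coding regions are joined on one, so wherever GFP's gene travels, the kinase gene goes too. The control is essentially the same length and should reach the same cohort. Proceed as drafted:

1. Inject the active or kinase-dead construct at 1 µg/µL and pulse as usual.
2. Trace green neurons throughout the labelled band at P7.
3. Compare branching, with animals as replicates.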